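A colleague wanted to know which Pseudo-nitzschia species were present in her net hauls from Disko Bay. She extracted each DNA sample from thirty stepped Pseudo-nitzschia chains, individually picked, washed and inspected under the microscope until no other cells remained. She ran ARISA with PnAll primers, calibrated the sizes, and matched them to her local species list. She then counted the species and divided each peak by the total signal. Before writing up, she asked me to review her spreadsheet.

Using every peak goes wrong when Arctic DNA comes from a whole community, because PnAll also amplifies Fragilariopsis oceanica at 190 bp, and possibly other polar genera. Those products add false species and dilute real proportions. Her tubes, however, held only washed Pseudo-nitzschia chains, so other diatoms had been removed before PCR. Her total signal is already Pseudo-nitzschia signal, and nothing needs excluding. I approved the calculations as they stood, as the richness and ITS1 proportions of the chains she picked.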